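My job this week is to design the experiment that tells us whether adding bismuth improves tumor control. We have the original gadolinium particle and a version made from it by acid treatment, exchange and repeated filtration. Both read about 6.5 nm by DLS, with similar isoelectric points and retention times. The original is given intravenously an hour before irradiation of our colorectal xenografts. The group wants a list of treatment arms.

I cannot list arms until I know when each particle leaves the blood. This close to the renal cutoff, a size shift hidden from DLS could keep the bismuth version circulating hours longer. That explanation is tentative, so I need direct measurements.

I will first compare both by Taylor dispersion with ICP-MS, separating fragments with a sum of Gaussians. Capillary radius r, mean elution time t and temporal variance σ² give D = r²t/(24σ²). Thermal energy kT and viscosity η then give the diameter, kT/(3πηD).

Whatever that shows, I need at least three xenografted mice per particle at 1, 4 and 24 hours and 7 days, dosed as for treatment. I will assay both metals in blood, tumor, kidney, liver, spleen and in-field tissue. Each particle's interval will fall where the tumor is still loaded but blood and surrounding tissue have largely emptied.

If those intervals differ, my arms will include both particles at both times, alongside controls. Without matched timing, I could mistake a scheduling effect for a benefit of bismuth.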